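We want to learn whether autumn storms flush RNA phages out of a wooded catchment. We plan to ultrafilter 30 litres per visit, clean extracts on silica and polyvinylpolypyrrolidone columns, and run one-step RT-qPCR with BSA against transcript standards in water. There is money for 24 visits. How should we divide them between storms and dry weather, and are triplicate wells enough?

Best answer: Before allocating visits, notice that the sample's background will change with the condition you're studying. Whatever enters a reaction beside the target can suppress it, and replication simply repeats that bias. In rapid Nanopore sequencing, for instance, extra DNA extract can make a worse library, apparently because more elution buffer goes in.

Storms wash humic matter out of woodland soil, and some can outlast both columns. A real surge of phage could look flat, or even like a decline.

Twelve visits each, in triplicate, is a reasonable start, but use the first storm to settle your mix. BSA alone may hardly relieve this inhibition, whereas T4 gene 32 protein can recover several cycles. Add it at 25 ng/µL with 400 ng/µL non-acetylated BSA. It doesn't help in everyone's hands, so compare against BSA alone using spiked extract and spiked water. Then budget spiked wells for every visit, plus diluted reruns wherever the delay, allowing for native phage, exceeds two cycles.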